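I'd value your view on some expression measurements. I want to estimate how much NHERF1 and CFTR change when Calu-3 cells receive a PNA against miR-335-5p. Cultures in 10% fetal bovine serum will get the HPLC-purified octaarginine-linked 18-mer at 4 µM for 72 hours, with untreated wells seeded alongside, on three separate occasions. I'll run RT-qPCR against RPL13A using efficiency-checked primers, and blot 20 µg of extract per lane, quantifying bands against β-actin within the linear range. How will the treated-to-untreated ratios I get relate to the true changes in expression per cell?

Each measured ratio equals the true per-cell change in the target divided by any per-cell change in its reference. With primer efficiencies checked and bands in the linear range, the main question is whether treatment moves RPL13A or β-actin.

Toxicity could do so, since cationic peptides can damage membranes at high concentrations. However, 4 µM is a moderate dose for an octaarginine conjugate, serum reduces its effective exposure, and HPLC purification removes most synthesis contaminants. A modest reduction in cell number would also cancel on normalisation. To create a false twofold increase, the reference would have to halve per cell relative to an unchanged target. That implies a substantial disturbance, which is unlikely under these conditions.

PNA carried into the RNA preparation is another consideration, because it can mask its complementary microRNA in an assay. Here the templates are NHERF1, CFTR and RPL13A. At most, the PNA would be expected to pair partially with cDNA copies of microRNA binding sites, and these would have to lie within the amplicon and remain bound at PCR temperatures. Appreciable interference is unlikely, and the blots are unaffected by it.

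The ratios should therefore approximate the true average fold changes per cell, within ordinary qPCR and densitometry error, with no substantial bias expected in either direction. The mRNA and protein ratios may legitimately differ, since microRNAs also affect translation and proteins turn over at their own rates. They describe the effect of the conjugate as a whole, and attributing that effect specifically to miR-335-5p would be a separate question.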